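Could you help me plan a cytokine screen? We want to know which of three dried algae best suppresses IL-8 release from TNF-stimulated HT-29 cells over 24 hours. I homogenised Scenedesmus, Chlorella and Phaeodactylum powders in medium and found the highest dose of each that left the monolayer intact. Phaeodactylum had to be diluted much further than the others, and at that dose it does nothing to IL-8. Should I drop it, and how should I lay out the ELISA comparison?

Keep it for now, because its dose may be needlessly low. Powders carry washable material, possibly growth-medium salts, that can depress the tolerated dose severalfold or by orders of magnitude. Remake all three extracts first.

1. Stir each powder gently into isotonic medium at 10% w/v and spin just hard enough to pellet it. Do this twice, keeping the washes. This must precede homogenisation, after which spinning cannot separate dissolved residue from extract.
2. Restore the volume, bead-homogenise at 4°C and spin at 200 × g for 10 minutes.
3. Titrate old and new extracts from 1% to 0.0001% starting powder, with the washes at equivalent doses. Use your full 24 hours, as support for washing rests on short exposures judged by microscopy. Repeat the wash if the last one harms cells.
4. Measure protein and pigment in washes and extracts to detect leakage.
5. Compare IL-8 at a shared tolerated dose and at half each new limit, with unstimulated controls, TNF-only controls and parallel viability measurements.

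Include tolerated doses of the washes in the ELISA experiment, since a readily soluble active compound could end up there.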